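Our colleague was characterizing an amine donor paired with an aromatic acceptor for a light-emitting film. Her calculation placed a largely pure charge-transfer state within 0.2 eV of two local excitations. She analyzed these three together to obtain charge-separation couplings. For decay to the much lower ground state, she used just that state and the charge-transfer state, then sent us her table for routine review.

Most people would start as she did, giving the crowded states joint treatment and leaving recombination as a pair. Unfortunately, recombination can need that care most. Pairwise separation couplings tend to stay within threefold, high or low, whereas ground-state couplings can come out 30 to 100 times too high. The likely cause is that local excitations contaminate the off-diagonal charge element, which the two-state expression multiplies by the energy gap. High purity does not rule this out.

She should bring the ground state into one multistate fragment charge difference calculation with all the low excitations, bright or dark. That means diagonalizing their complete donor-minus-acceptor charge matrix and assigning eigenvectors to neutral or charge-transfer blocks by eigenvalues near 0 or ±2. After she expresses the adiabatic Hamiltonian in this basis and rediagonalizes each block, the remaining off-diagonal entries give the couplings.

Not every group finds the same effect. We ask her to add higher states until the decay coupling levels off and to report it beside her original value.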